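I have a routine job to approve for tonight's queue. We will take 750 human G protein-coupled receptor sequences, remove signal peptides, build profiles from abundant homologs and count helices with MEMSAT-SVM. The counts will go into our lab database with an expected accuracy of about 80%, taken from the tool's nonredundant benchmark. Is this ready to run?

The accuracy was measured on one sort of collection and is being attached to another. Doing that makes the new setting look like the old one on paper, whatever really happens. I remember that quenched RNA probes can be faint in solution yet bright in gels, probably because the quencher changes chemically, so a correction borrowed from solution gives the wrong cleavage fraction.

Our change of setting is from diverse proteins to hundreds of relatives. A flaw that costs one benchmark entry could cost us an entire subfamily. That is probably why this tool can find seven helices in only about half of such receptors. We would be storing false architectures under a reassuring label.

So it isn't ready. The score, plentiful homologs and a well-studied fold tell me little about accuracy here. Nor can I copy someone else's favourite, since results are mixed and rankings reverse without explanation. I'll test several algorithms on well-characterized members of each large subfamily. Then I'll build a consensus, weighting predictors from 0 to 1 by accuracy and experimental topology by about 20, and compare unusual counts with curated annotations before uploading.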